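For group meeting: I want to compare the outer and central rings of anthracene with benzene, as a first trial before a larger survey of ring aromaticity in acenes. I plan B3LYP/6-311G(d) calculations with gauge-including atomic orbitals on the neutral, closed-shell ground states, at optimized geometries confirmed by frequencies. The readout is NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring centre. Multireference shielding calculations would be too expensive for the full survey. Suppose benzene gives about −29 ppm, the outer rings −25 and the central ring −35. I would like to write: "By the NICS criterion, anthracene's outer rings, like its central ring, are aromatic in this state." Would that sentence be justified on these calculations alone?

Let's see what the sentence has to rest on. It says the outer rings are aromatic by NICS, so we need a substantial negative value that isn't an artefact. At −25 ppm against benzene's −29, the sign and size are right.

Could the shielding come from the sigma bonds? That troubles isotropic NICS in the ring plane, but taking the zz component 1 Å up reduces those contributions to a few ppm, well short of 25.

What about the neighbouring rings, given that the probe feels every current in the molecule? Could the outer ring just be borrowing shielding from the central one? The centres are about 2.4 Å apart, so the outer probe sits well outside the central loop, where its field is weak and, if anything, deshielding. That can't produce −25. Currents running around two rings or the whole perimeter do contribute, but those actually pass around the outer ring. They would complicate a claim that the central ring is intrinsically more aromatic because it reads −35, but your sentence doesn't rank the rings or assign them independent currents.

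Then there's the single-reference treatment. Open-shell character becomes a concern in longer acenes, but anthracene has a sizeable gap and is reasonably described as a closed-shell singlet. I'd expect another functional or basis to move these numbers by a few ppm, whereas overturning the classification would take something like twenty. Gauge-including orbitals handle the origin dependence, the frequencies confirm minima, and benzene is computed at the same level.

So none of these threatens the claim, which you've already limited to one criterion and one state. If the numbers come out as you suppose, the sentence is justified on these calculations alone, and I'd present it as written.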